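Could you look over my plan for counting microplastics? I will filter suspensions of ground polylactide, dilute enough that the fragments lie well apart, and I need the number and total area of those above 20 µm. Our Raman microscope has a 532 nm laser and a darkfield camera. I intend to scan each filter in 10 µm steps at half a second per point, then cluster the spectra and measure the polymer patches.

Take your counts and outlines from the camera. A map that fast can miss about half of the polylactide particles and gives far too little area, probably because the brief exposures leave spectra too weak to classify, especially at the edges.

Hold the filter flat and photograph it in darkfield at 2 µm per pixel, so that your smallest fragments cover more than 50 pixels. Apply an adaptive Gaussian threshold twice, with windows above 49 pixels for large particles and above 9 for small ones, scaled to your resolution. Tune it against hand-marked images, and treat the areas as estimates.

Next, take four 5-second accumulations near each particle's centre, at 3 mW through a 20× objective, and match the spectrum against a library. Report particles without a match as unidentified.

Labs do not all see the same shortfall, so run your planned map on a few of these fields and overlay it on the confirmed particles. Keep the map if counts and outlines agree closely enough for your purpose, and otherwise measure every filter particle by particle.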